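What we label "off" is often only turned down. Mutate the export signal of a mycobacterial protein, and it can vanish from the medium while detergent still strips a normal amount from the cell surface. Nobody knows why, but treat that mutant as your blank and you discard real signal.

Or give plant cells a hormone-responsive luciferase gene and rest them overnight. They make the enzyme even without hormone, and the accumulated stock is probably why adding hormone then seems to do so little. Both baselines contain what they supposedly lack.

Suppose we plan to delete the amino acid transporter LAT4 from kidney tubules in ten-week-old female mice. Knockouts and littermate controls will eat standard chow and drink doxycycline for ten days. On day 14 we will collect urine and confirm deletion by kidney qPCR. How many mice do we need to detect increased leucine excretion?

Your power calculation needs an effect size, and that depends on another unmeasured zero, since stopping production leaves existing molecules working. Like the export mutant, these mice pass one test of absence while retaining what matters. Like the plant cells, they carry protein made earlier, although here waiting helps. At two weeks, expect LAT4 mRNA to be down 90%, but protein in the cortex, where most amino acids are recovered, down only 30%. More mice would just measure an understated defect more precisely.

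So reschedule before you count. Give 2 mg/mL doxycycline on days 0–10 and 28–30, and collect on days 35–36. Blot cortical membranes separately, aiming for 90% loss. Because spare capacity can hide the defect on normal chow, start isocaloric 18% and 40% casein groups by day 28. Calculate your numbers from a pilot run on that schedule.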